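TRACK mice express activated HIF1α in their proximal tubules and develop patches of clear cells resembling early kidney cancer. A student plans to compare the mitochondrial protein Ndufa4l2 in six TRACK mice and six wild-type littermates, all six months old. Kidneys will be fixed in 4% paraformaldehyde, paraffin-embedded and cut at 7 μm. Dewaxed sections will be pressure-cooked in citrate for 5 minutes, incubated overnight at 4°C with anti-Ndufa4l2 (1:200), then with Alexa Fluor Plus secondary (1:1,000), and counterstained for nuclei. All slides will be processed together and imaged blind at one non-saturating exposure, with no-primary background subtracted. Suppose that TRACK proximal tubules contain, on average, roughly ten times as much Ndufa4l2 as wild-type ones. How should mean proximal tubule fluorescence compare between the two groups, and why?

Below saturation, more antigen captures more primary antibody and therefore more fluorescent secondary. Since the slides share their processing and exposure, a tenfold difference in Ndufa4l2 should be easy to see. This also fits the biology, because HIF1α induces Ndufa4l2.

The antibody might also recognize the related protein Ndufa4, which is plentiful in these mitochondria-rich tubules, and no-primary subtraction would not remove that signal. However, both genotypes contain Ndufa4, so cross-reaction would mainly raise the baseline. For illustration, an added signal twice the true wild-type signal would turn 10:1 into 12:3, still a clear difference. To erase it, Ndufa4 binding would have to dominate the staining, and nothing here suggests such a poorly selective antibody. Shared background and imperfectly linear staining simply mean that the intensity ratio need not equal the protein ratio.

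Taking each mouse as one replicate, mean proximal tubule fluorescence should be clearly higher in TRACK mice, probably several-fold, because their tubules contain much more Ndufa4l2 for the antibody to bind.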